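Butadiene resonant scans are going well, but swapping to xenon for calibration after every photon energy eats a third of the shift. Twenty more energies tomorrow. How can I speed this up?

Bleed the xenon in with the butadiene and leave it there. That removes the swaps and calibrates under the actual measurement conditions.

1. Start with roughly 10 to 20 percent xenon through a second leak valve, keeping the total pressure at your usual value.

2. Use the 4d lines at 67.55 and 69.54 eV binding energy, assuming you are at the carbon edge. They are stronger there than the 5p lines, which overlap butadiene bands. Check that they stand clear of the Auger background on your strongest resonance.

3. Queue a short xenon region with each scan, without changing the photon energy, pass energy or slits. Check the 4d calibration against 5p once in pure xenon, since you are transferring it across about 55 eV.

4. Keep one pure butadiene spectrum for comparison, so you can identify and subtract xenon's valence contribution.

If you can't mix gases, run xenon only at the start, middle and end, covering three or four photon energies per fill, and interpolate. Track drift between fills with a quick off-resonance butadiene spectrum every few energies. Align on a resonant band only if its shape holds steady, since vibrational envelopes change on resonance and even a sharp origin can become unidentifiable. Butadiene may have no stable band, so compare your xenon-calibrated scans with the direct spectrum. If one holds, set its peak's kinetic energy to the calibrated photon energy minus that same peak's direct binding energy.

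Tonight, test either shortcut by predicting your existing corrections from every fifth one, or from the stable band. If they agree within your error budget, you can skip mixing altogether. Either way, step the photon energy in one direction to limit backlash.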